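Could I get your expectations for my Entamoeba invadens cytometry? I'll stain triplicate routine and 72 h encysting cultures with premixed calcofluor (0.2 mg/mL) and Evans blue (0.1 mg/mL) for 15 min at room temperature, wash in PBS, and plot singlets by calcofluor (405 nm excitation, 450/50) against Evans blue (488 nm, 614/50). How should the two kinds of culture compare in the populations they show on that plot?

I'd expect one main calcofluor-low population in the routine cultures, and an additional, clearly calcofluor-bright population at 72 h. The routine cells should carry some Evans blue signal, while the most mature cysts should shift towards calcofluor-high and Evans blue-low. The encysting cultures will probably also contain residual trophozoites and cells bright for both dyes.

The calcofluor split is the firmest prediction, because it binds chitin, which cysts lay down in their walls and trophozoites lack. Evans blue binds proteins fairly indiscriminately, so it can label the exposed trophozoite surface, whereas a completed wall should restrict its access. Encystation is asynchronous, so cells with unfinished walls should form a bridge between those groups.

Could dead cells confuse this? They take up Evans blue strongly, so I wouldn't call every double-positive event an immature cyst. But dead trophozoites still have no chitin wall, and shouldn't mimic the bright cyst cluster. All three encysting replicates should show that cluster, in proportions that depend on induction efficiency, with very few such events in routine cultures.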